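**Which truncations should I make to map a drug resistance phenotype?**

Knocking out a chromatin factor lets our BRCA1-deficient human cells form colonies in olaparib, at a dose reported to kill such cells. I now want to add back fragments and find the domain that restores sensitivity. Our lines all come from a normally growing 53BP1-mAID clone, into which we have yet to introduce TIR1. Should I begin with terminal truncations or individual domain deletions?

**Best answer**

Hold off on cloning until you have reproduced the resistance with untagged 53BP1. Losing 53BP1 can itself make BRCA1-deficient cells resistant, and a degron can depress protein levels by an order of magnitude with no TIR1 present. Your parent would probably still grow well. The consequence would emerge once BRCA1 was gone, which is why using one clone throughout offers no protection. If the tag supplies the resistance, even your full-length construct may do nothing.

Run tagged and untagged lysates from matched cultures side by side, probing for 53BP1 itself. Then measure survival for the parent, each single knockout and the double in both backgrounds, using independent cultures. The tagged BRCA1 single and the untagged double are the most urgent. In each background, double-knockout survival minus BRCA1-single survival gives the window available for your mapping assay.

If that window remains without the tag, map there, starting with domain deletions. If it exists only with the tag, you are mapping a joint effect, so check whether normal 53BP1 expression restores sensitivity. Plenty of tags pass these checks, and yours might too.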